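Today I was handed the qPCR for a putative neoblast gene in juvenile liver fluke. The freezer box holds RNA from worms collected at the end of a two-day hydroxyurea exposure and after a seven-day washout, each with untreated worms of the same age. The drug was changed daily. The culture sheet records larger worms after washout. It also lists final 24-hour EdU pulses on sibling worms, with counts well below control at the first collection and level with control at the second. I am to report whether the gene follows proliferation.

My instinct is to look for a fall followed by a rebound, but I should first ask whether a rebound was possible. After a week at 25 mM, juvenile flukes can be growing again by the third drug-free day while labelled nuclei are still scarce. A real neoblast transcript would be expected to stay low then, and the usual rule would wrongly reject it. The evidence for that is narrow and does not predict other regimens.

Here, the sibling worms settle the matter. Their labelling was suppressed and then returned to control level. These were final pulses, so they report current DNA synthesis. Proliferation recovered in this very batch, and I can use the ordinary test.

1. I will assay the candidate, nanos and argonaute in all four groups, with reference genes that I have checked for stability.

2. For each sample, I will calculate ΔCt as target Ct minus reference Ct. For each collection, ΔΔCt is the treated mean ΔCt minus the age-matched untreated mean. Provided amplification is close to fully efficient, relative expression is 2^(−ΔΔCt).

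3. I will look for a ratio clearly below one at the end of exposure, judged across biological replicates. The markers will tell me how large a drop to expect, since mRNA need not scale with EdU counts.

4. I will require that ratio to move back towards one after washout, along with the markers. If the candidate stays down while they recover, that counts against it. If it never falls, it also fails.

5. If it passes, I will suggest checking that it also drops in serum-starved worms, and confirming its cell type by in situ co-localisation.

I have no reason to pilot another dose or extend the washout. I will run the existing samples and report a fall and rebound, if I find them, as support for the gene tracking proliferation.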